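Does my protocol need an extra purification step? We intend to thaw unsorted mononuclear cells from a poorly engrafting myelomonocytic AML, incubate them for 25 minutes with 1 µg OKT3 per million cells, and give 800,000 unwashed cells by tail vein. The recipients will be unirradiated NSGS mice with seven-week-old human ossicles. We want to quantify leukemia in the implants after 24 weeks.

No, it doesn't. Extra purification is worth trying when cells like yours must go directly into an ossicle or bone. In unirradiated NSGS mice, T cells can then escape brief OKT3 treatment and cause graft-versus-host disease. You are injecting by tail vein, where the same treatment controls them, so another step would just cost you cells.

Outcomes aren't identical across labs, so confirm yours by including CD3 in the routine bleeds and scoring AML in the harvested ossicles. Run the protocol as you have written it.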